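Dear colleague,

A peak at about 96 kDa appears when long-frozen plasma is separated by size and assayed for apolipoprotein F. Fresh plasma lacks it. It consists of protein that has come loose from LDL particles in storage, so the LDL peak loses what the newcomer gains.

Concentrated oxygen-bound haemoglobin can change much faster. One cold night of dialysis without a reducing agent can abolish detectable binding to a partner, probably through oxidation of its own making. In each case, an apparently idle interval alters the thing being measured. That brings me to your project.

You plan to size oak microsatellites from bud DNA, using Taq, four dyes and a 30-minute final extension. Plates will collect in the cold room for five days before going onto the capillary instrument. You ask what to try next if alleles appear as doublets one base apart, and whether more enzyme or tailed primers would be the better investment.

Before buying either, consider how long the complete reaction mixture stands. Chemistry that has only been slowed can still move material from one form into another. Your cold room is the haemoglobin's overnight wait, and the upper peak of a doublet might, like the 96 kDa peak, be a product of storage. You could mistake it for the properly tailed allele and optimise away the real one.

Doublets often do mean incomplete A-tailing. But tailed fragments can also gain a second untemplated base at 4°C, probably from lingering Taq, and both of your proposed fixes can worsen that, until the wrong peak is all you have.

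I can only suspect this for oak, so reamplify a few samples and run them immediately. Divide the remainder between the cold room and −20°C, which is protective over this short period, and rerun after five days. Calculate the upper peak's share of the two heights. If it rises only in the cold room, freeze future plates promptly. Increase tailing only if the fresh traces show untailed product.

With best wishes,
Your mentor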